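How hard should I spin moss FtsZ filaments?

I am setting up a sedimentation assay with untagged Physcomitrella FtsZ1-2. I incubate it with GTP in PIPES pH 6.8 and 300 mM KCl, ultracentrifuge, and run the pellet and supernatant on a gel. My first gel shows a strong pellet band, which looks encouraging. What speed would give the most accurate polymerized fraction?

Best answer: Before tuning the speed, repeat that spin without GTP, because your band may be precipitate. Neutral pH and elevated KCl each drive FtsZ1-2 and FtsZ2-1 out of solution, and a centrifuge collects aggregates along with filaments. Move fresh protein, purified under alkaline conditions, into 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, with no sodium. Pre-clear it, incubate with and without 5 mM GTP, and subtract the control's pelleted fraction. These conditions are only lightly tested, so verify filaments by electron microscopy.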